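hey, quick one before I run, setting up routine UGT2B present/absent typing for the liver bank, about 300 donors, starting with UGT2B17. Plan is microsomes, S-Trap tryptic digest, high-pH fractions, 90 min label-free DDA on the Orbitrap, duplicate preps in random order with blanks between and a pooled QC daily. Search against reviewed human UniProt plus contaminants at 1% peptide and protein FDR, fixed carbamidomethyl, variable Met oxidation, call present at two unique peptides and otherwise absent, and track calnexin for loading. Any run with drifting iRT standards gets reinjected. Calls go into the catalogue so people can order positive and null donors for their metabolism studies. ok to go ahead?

Two unique peptides can separate positive from null donors only if nulls produce almost no matches, and nothing in this plan measures that background. UGT2B17 closely resembles other UGT2Bs that remain plentiful when its gene is deleted. Their spectra could occasionally be assigned to UGT2B17, and a strong positive could leave traces in later injections. Six hundred preparations, each split into fractions, offer many opportunities for both.

Would the controls catch it? Blanks can reveal carryover but not misassignment within a liver sample. The 1% FDR applies to the whole identification list, so errors can be more frequent among close relatives. Calnexin and iRT standards would look normal. A null donor could therefore show several faint unique peptides and receive the same label as a donor rich in the enzyme. The useful difference is that real protein should give strong signal across nearly all its detectable exclusive peptides, while background should be weak and patchy.

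Change the calling rule before going ahead. Compare exclusive-peptide coverage and abundance across donors, scoring strong, nearly complete coverage as present, patchy traces as probably absent, and anything between as unresolved. Anchor the cutoffs with genotyped nulls and positives, and confirm deletion before listing a donor as null, because proteomics cannot distinguish it from very low expression.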